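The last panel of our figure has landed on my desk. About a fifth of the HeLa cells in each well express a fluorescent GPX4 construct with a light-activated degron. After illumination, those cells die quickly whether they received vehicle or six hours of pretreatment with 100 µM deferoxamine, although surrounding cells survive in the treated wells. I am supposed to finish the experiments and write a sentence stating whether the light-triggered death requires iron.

The detail that matters is that our only chelator hardly crosses membranes. Surviving neighbors suggest that deferoxamine bound the extracellular iron needed for spread. Six hours gives me no assurance that it depleted iron inside the triggered cells, so their deaths cannot establish iron independence.

I will repeat the experiment with 2,2′-bipyridyl, which does get in. A thousandfold dilution of 100 mM stock gives 100 µM, matched by 0.1% DMSO. It goes on around 40 minutes before illumination and stays. I will retain a deferoxamine arm, since findings elsewhere are mixed and I want a direct check.

Cells must be classified while the construct still fluoresces. Then I can graph mortality over time for each class and compare the areas.

If bipyridyl saves the expressing cells, I will write that the result supports iron dependence. That sentence also requires intact GPX4 degradation under chelation and protection by 5 µM ferrostatin-1 supplied before light, as bipyridyl has other metal targets. Unilluminated bipyridyl wells and an illuminated no-degron construct will reveal drug toxicity and light damage.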